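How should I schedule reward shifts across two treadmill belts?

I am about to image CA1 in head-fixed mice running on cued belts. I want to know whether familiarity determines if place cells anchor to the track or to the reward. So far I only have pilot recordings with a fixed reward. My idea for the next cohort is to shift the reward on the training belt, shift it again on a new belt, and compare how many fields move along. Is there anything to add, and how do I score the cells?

Add a test after the new belt has become familiar. Your comparison changes novelty and environment order together. When mice meet the same task in a second environment, goal referencing can take over and outlast the novelty, so two tests cannot tell you which factor mattered.

1. Train with a fixed reward, counterbalance which belt comes first, and log laps.
2. Run the baseline shift before the mouse ever touches belt two. Going back later may not recover that baseline.
3. Test belt two at first exposure and, crucially, again once its lap count matches belt one's. A return toward baseline favors novelty, while a lasting bias favors history. Never merge both belts into a "familiar" category.
4. Retest control mice on belt one to gauge time and repeated shifts. If you can afford separate cohorts, make every test an animal's first shift.

For each test, record about 100 laps, move the reward half a belt, and record another 100. Keep cells with reliable fields in both blocks. With belt length L and peak displacement Δ, compute d = min(|Δ|, L − |Δ|). A cell is space-referenced if d ≤ w, goal-referenced if d ≥ L/2 − w, and intermediate otherwise. Choose w where the shift histogram from a fixed-reward session drops to chance, roughly 15 cm for a 180 cm belt. Random remapping alone puts 2w/L in each referenced class.

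Give all three fractions for every mouse, as nearly half the cells may be intermediate. Confirm without thresholds by correlating population vectors between blocks, aligned first by belt position and then by reward. Also plot field locations, since goal-referenced fields may bunch after the reward on belt one yet span the new belt.

Check for the bias before assuming it. Support for persistence is limited, earlier shifts may contribute, and permanence is unproven. Labs also differ for unknown reasons. In virtual reality, spatial coding can survive with only a modest gain in goal referencing.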